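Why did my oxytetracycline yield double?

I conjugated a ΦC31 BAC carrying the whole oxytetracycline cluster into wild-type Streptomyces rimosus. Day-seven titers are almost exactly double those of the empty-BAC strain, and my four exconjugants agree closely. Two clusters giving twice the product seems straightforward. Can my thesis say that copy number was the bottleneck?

Not yet, because the added cluster also has new chromosomal surroundings, and exact doubling doesn't rule out their influence. A single moved copy can match two copies, or bring no improvement. Delete the native cluster, including the regulatory and resistance genes your BAC carries, then integrate one verified copy at the ΦC31 site. Ferment several clones alongside your existing strains. If they match the empty-BAC strain, dosage is supported. If they match your doubled strain, relocation suffices. Findings are sparse and vary between labs, so keep both explanations until you have tested yours.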